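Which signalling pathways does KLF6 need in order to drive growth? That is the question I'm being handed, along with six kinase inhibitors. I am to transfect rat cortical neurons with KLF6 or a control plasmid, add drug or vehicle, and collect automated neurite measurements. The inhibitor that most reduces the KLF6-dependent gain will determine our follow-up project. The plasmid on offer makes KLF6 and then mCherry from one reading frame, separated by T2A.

Before I can block a gain, I need a clear one, and this plasmid is a poor way to get it. Linked like that, KLF6 drives less outgrowth in these cells than it does untagged, and can look inert. Of the roughly one-third increase, I'd expect only a small share to survive, though the evidence on how much is thin. Since the weakness is unexplained, I can't assume that it would scale all my drug comparisons equally.

So I need plain wildtype KLF6 under CMV, with an EGFP plasmid making up one fifth of the DNA. EBFP in the same backbone will replace KLF6 in controls. I'll use neurons from seven-day-old pups, fix after two to three days, and stain for elevated KLF6 in green cells.

For each drug, I'll subtract the EBFP length from the KLF6 length and compare that gain with the gain in vehicle.

Even a working KLF7 version wouldn't excuse the offered plasmid from a direct comparison with untagged KLF6. I'll clone the untagged gene and confirm its gain before adding inhibitors.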